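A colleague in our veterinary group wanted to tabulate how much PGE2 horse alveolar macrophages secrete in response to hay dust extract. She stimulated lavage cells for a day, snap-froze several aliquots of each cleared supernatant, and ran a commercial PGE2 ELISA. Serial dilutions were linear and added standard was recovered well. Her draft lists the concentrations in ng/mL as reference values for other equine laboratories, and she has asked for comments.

Remeasure the spare aliquots by isotope-dilution liquid chromatography with tandem mass spectrometry (LC-MS/MS) before publishing reference values. Activated macrophages release several cyclooxygenase products, and recognition of these by the antibody is the likely reason PGE2 kits can read notably high. Such lipids can dilute linearly and leave recovery untouched, so her checks do not settle the matter. The evidence is limited and varies among laboratories, and horse cells need their own comparison.

She or a lipidomics core should proceed as follows.

1. Reserve one frozen aliquot per sample for ELISA. To its partner, add an exactly known amount of PGE2-d4, about 2–3 ng per mL, to track extraction losses.
2. Extract successively with acidified isopropanol and hexane, hexane alone, and chloroform and methanol. Combine the organic phases, evaporate them, and take up the residue in 100 µL methanol.
3. Separate on C18 and record the negative-mode transitions m/z 351.2→271.1 for PGE2 and 355.2→275.1 for the label. PGD2 gives the first transition too, so authentic standards must show two resolved peaks.
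4. Keep only peaks spanning seven or more points with signal at least five times noise. Verify the run with medium blanks and known PGE2 additions.
5. Turn each PGE2/PGE2-d4 area ratio into nanograms using standards from the same run. Divide by the original supernatant volume and put that figure in the table.
6. Calculate ELISA divided by LC-MS/MS for every pair. Values close to one justify the kit for dust-stimulated horse macrophages. No correction should be carried to other cells or stimuli, whose lipid mixtures may differ.

Should LC-MS/MS be out of reach, she should relabel the column "immunoreactive prostaglandins" and describe it as a probable upper estimate of PGE2. Her data can still show whether dust raises overall prostaglandin output.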